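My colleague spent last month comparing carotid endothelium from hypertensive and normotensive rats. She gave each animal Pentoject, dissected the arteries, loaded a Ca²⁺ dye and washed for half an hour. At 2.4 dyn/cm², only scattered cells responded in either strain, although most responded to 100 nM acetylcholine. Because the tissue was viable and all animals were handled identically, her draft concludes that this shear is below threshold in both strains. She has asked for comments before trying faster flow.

The conclusion is premature. This shear should activate nearly every cell in a normal rat carotid, so the quiet controls need explaining. The leading suspect is Pentoject, which can suppress flow signalling long after dissection and washing.

Neither safeguard addresses this. Identical handling exposed both strains to the same suppressant. Acetylcholine shows that the cells can raise Ca²⁺, but flow appears to work through their own release of acetylcholine, and adding it skips that step.

She should verify delivery through the chamber and keep the present shear. She should then kill a few normotensive rats with rising CO₂ at the approved rate, confirm death by femoral exsanguination, and score flow and acetylcholine separately. The evidence for this artefact is limited, so that check is worth making in her own hands. If flow responses return, the strain comparison needs repeating with CO₂.

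Should injection be required, Euthatal is a reasonable candidate, but she must first test her own supply against CO₂ under flow. Her methods should state the brand, manufacturer, batch and excipients.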